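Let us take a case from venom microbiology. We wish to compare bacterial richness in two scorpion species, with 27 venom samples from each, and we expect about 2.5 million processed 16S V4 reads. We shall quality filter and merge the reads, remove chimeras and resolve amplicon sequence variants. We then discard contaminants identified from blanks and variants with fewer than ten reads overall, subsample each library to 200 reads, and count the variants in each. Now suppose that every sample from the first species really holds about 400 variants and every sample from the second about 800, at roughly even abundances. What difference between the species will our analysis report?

About 2.5 million reads across 54 samples gives roughly 46,000 per library. At even abundance, each variant receives about 115 reads per sample in the first species and 58 in the second. The ten-read filter therefore removes essentially nothing real, and the full libraries can reveal nearly all the variants.

The difficulty comes with subsampling, since 200 reads can show at most 200 variants, fewer than either community holds. With S equally abundant variants, the chance that a given one is missed is (1 − 1/S) raised to the power 200. The expected count is S multiplied by one minus that probability. For 400 variants, about 39% are seen, giving 158. For 800, about 22% are seen, giving 177. Most reads in either case are first sightings, so the count mainly reflects the number of reads drawn. Equal depth does not preserve the ratio of richness.

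Sampling noise is roughly four to five variants per library, so with 27 samples per species the remaining gap should still be clearly detectable. Its size, however, will be badly understated.

The analysis will report about 158 versus 177 variants, a difference of about 19 or 20, making the second species appear roughly 12% richer when it is really twice as rich. Subsampling to around 5,000–10,000 reads, with rarefaction curves to confirm a plateau, would recover nearly 400 and 800. Any very shallow libraries should be resequenced or excluded so that they do not set the depth for the rest.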